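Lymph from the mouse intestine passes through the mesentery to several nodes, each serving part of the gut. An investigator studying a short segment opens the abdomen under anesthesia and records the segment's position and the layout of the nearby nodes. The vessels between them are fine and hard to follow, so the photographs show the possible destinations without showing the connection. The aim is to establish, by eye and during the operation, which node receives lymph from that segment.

A visible connection arises when colored material placed in the gut wall enters a lymphatic and collects in a node. The picture therefore reflects both the anatomy and the material's behavior, and two requirements follow.

First, a colored node identifies its source only if the color stays confined. Evans blue and Chicago blue at 2% drain, but spread along gut, vessels and nodes, exaggerating the territory.

Second, a pale node is informative only if the material can travel. India ink and graphite suspension remain confined but show no drainage, even when correctly placed.

Black Chinese calligraphy ink meets both requirements, remaining local while reaching the node in seconds. Carbon content evidently cannot predict this. The cause is untested, and the observations are qualitative, with one brand of each ink, AMI being the calligraphy brand.

The procedure thus begins with a check in the ileum, where your ink should give a compact spot and a dark vessel and node within a minute. Then, with the camera running, inject 10 µl beneath the serosa of the segment of interest, look for a small pocket, and photograph the connected node at one minute.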